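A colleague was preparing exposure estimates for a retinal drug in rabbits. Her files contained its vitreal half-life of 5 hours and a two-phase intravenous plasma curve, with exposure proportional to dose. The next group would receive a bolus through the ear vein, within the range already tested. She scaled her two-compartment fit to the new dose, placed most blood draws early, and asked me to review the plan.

Predicting an early peak and concentrating samples there is standard practice, and it can fail when a dose is placed in the vitreous. Drug departing the eye may cross a slow intermediate stage, so plasma can crest after the sampling has thinned out. That behaviour is not seen consistently across labs or compounds. Anyone dosing by that route should check for it by simulating direct and transit models and collecting blood across both windows.

These rabbits, however, are being dosed through the ear vein. The whole dose is in the circulation from the outset, so there is no ocular passage to delay its arrival. The 5-hour vitreal half-life does not govern the input, and there is no transit rate to estimate.

Her calculation is therefore right. She should multiply the fitted concentrations by the ratio of new dose to old, draw blood within the first few minutes and frequently during distribution, and keep enough later points to define the terminal slope. Total exposure is dose divided by clearance. I approved the plan as written.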